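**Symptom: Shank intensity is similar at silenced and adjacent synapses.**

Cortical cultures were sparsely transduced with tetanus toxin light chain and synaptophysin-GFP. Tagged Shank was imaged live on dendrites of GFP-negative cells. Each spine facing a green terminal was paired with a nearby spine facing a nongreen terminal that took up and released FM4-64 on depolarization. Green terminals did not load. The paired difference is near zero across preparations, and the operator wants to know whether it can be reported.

**Assessment:** Adjacent synapses make unreliable controls when the absence of GFP is the only evidence that they work. The toxin can cleave VAMP2 at levels too low for its reporter to show, which puts silent terminals in the control group and dilutes any effect. That situation calls for reporter-positive controls in sister cultures given a reporter-only virus.

Here, every control terminal loaded and unloaded FM4-64. A terminal fully silenced by unseen toxin would have failed that test, so the paired comparison is sound. It also holds the postsynaptic cell and surrounding network constant.

**Action:** Proceed with the existing data.

1. Subtract background and calculate the Shank difference within each pair.
2. Average the differences by coverslip, and account for culture preparation in the analysis.
3. Report the estimate with its confidence interval, and state the dye criterion in the methods.

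**Interpretation:** If the interval excludes changes large enough to matter, report that blocking release had little effect on Shank intensity over this period. If it is wide, add independent preparations using the same design.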